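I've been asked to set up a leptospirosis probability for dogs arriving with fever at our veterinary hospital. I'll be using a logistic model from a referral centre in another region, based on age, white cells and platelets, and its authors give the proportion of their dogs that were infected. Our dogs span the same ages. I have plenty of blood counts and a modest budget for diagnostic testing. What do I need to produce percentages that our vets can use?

The main thing I need is our own prevalence. It's tempting to extract it from the blood counts by expectation-maximisation, but that tends to overestimate when dengue models move between fever populations, and averaged predictions can be far off at individual sites too. Whether leptospirosis models behave likewise is an open question, which gives me a reason to spend the budget on confirmed diagnoses.

I'll start by testing consecutive febrile dogs, including those with low scores. A hundred will give prevalence to about ±10 percentage points, and 400 to about ±5.

Calling that prevalence π and the authors' proportion t, I'll try adding ln[π/(1 − π)] − ln[t/(1 − t)] to the model's intercept.

To see whether it helps, I'll divide at least 100 diagnosed dogs into folds and adjust each fold using π from the others. I'll compare deviance (−2 × log-likelihood) and calibration plots with those of the untouched model, keeping the new intercept only if deviance falls. If predicted and observed risks still disagree, my first move will be to refit the intercept and slope on the original log-odds.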